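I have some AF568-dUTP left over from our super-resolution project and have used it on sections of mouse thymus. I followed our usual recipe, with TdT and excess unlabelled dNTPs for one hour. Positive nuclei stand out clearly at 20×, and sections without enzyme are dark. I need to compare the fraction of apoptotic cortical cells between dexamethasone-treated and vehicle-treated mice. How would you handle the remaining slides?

Stain them exactly as you did the first ones. That recipe becomes a problem when you count single breaks, because natural nucleotides probably outcompete the bulky label and leave some ends invisible. For that job I would use 50 µM dye-dUTP with 10 µM dNTPs for 12 hours at 37 °C. You are scoring apoptotic nuclei, which contain so many ends that labelling a portion reveals the cell. Set a common threshold from your controls, divide positive cortical nuclei by all counterstained cortical nuclei, and compare the groups using one value per mouse.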